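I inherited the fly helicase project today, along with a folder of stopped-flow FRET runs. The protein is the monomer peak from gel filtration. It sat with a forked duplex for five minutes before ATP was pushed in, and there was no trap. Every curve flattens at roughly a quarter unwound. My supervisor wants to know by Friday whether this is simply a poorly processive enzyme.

I can't answer that from these curves, because in all of them the protein met DNA before ATP. That sequence can depress a plateau around twofold. Having monomers doesn't excuse me from checking, since the benefit of meeting ATP first goes beyond breaking up oligomers.

Tomorrow I'll give one aliquot five minutes with ATP and magnesium and start it with the fork. A second aliquot gets the old treatment, with temperature, timing and final concentrations matched. I'll fit each to a rising exponential, add a second phase if needed, and compare total amplitudes and rates. Any improvement must disappear with ATPase-dead protein.

I shouldn't promise an improvement, as the evidence rests on one yeast enzyme and the mechanism is unresolved. If nothing changes, I'll look at strands reannealing, protein dying and ATP running out.

Processivity needs its own experiment anyway. For that I'll preload the enzyme and add excess single-stranded DNA together with ATP, so I see only single binding events. Each number I hand over will carry its mixing order, substrate and turnover regime.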